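At 37 °C, leftover DNA primers can pair through matches too weak to hold at 55 °C. If a polymerase is still present during this cooler cleanup step, it extends them into double-stranded by-products that the cleanup enzyme cannot digest.

Blood has a comparable problem. In a citrate tube on a mixer, platelets gradually clump, and within hours a normal count can look low. In both cases, a supposedly finished sample keeps changing.

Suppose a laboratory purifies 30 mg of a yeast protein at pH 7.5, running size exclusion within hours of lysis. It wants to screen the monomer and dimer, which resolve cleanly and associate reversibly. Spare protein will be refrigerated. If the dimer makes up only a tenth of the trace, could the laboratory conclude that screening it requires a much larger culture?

The monomers, like the primers and platelets, remain free to join up. An early trace may therefore underestimate the dimer available later, prompting a needless scale-up. Here, though, the product is wanted and the change is reversible.

A minor dimer can become the majority after a few days at 4 °C, although the evidence comes from just one protein. Keep a third to a half at several mg/mL, measure it daily for at least three days, and separate it when the ratio steadies. Then screen both pools at once, without merging them, because only one may crystallize, and it may lose that ability as it re-equilibrates.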